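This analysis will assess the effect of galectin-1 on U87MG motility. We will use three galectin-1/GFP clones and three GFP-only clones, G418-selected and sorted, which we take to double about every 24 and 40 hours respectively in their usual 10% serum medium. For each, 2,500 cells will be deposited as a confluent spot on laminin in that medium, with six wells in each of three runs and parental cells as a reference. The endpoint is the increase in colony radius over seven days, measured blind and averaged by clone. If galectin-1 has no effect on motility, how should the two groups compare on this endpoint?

The doubling times of 24 and 40 hours matter here because the assay runs for seven days in full growth medium. A colony's edge advances through both cell movement and cell division, so the question is whether this growth difference is large enough to show in the radius.

Over 168 hours, the galectin-1 clones can double seven times and the GFP-only clones about 4.2 times. Starting from 2,500 cells, that gives roughly 320,000 against 46,000, a sevenfold difference. At equal cell density, the galectin-1 colonies would have about 2.6 times the final radius. Crowding and piling up will reduce that gap, perhaps considerably, but will not remove it. Even if expansion is limited by cells wandering outward from a dividing edge, front speed scales roughly with the square root of growth rate, which would still favour galectin-1 by about 30%.

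The galectin-1 clones should therefore show a clearly larger increase in radius even if their motility is unchanged. Blinding, replicate wells and averaging by clone will only measure that difference more reliably, and the parental reference cannot separate its causes. A larger seven-day radius will be read as greater colony expansion and cannot be taken as evidence of greater motility.

To test motility, we will shorten the assay to about 12–24 hours and block division in all groups, using a mitomycin C pretreatment titrated to stop growth while preserving viability. Cell counts in parallel wells will confirm that numbers stay level. We will also track individual cells on laminin by time-lapse imaging, measuring speed and persistence between divisions. The clone will remain the unit of analysis, with three per group. Faster spreading under growth arrest, together with faster single-cell movement, would support an effect on motility, whereas loss of the difference would point to proliferation as the explanation.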